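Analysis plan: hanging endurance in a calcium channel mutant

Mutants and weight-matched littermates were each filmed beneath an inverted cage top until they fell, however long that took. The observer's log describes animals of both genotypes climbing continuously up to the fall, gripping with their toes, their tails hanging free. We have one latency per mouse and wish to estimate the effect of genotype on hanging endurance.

Time on a grid depends on how an animal holds on as well as on its strength. When impaired mice rest on hooked hind paws and wrapped tails, or most animals reach a cutoff, equal times can hide a deficit and a thin rod is needed. Here both genotypes climbed in the same unaided way and every fall was timed, so neither concern applies. We will compare the latencies using Welch's test and report the mean difference in hanging endurance with its 95% confidence interval.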